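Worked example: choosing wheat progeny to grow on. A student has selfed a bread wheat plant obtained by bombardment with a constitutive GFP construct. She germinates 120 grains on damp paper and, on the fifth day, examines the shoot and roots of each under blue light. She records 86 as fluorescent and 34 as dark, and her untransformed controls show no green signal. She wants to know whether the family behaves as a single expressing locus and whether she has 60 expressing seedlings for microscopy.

A hasty count can overstate the supply of expressing plants when it is made on endosperm and then applied to seedlings. In bombarded wheat, bright endosperm sometimes accompanies a dark embryo, and such counts need checking for each event. This student, however, looked at shoots and roots. She has measured expression in the very material she will use, so no correction or comparison of tissues is needed. The ordinary analysis applies.

1. Work out the expected counts. For 120 seedlings, a 3:1 ratio predicts 90 fluorescent and 30 dark.
2. Calculate chi-square by adding (observed − expected)²/expected for both classes. Here this is 16/90 + 16/30, or 0.71. The value is below 3.84, the 5% threshold for one degree of freedom, so 3:1 is retained.
3. Try the alternatives. A 1:1 ratio predicts 60 in each class and gives a chi-square of 22.5. A 15:1 ratio predicts 112.5 and 7.5 and gives about 100. Both are rejected.
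4. State the conclusion. The family is consistent with one locus expressed in seedlings. This does not give the copy number, because several linked copies can be inherited together.
5. Choose the plants. She already has 86 expressing seedlings, so she can take 60 healthy ones and hold the remainder as spares. She would need PCR on the dark seedlings only if she wished to know whether any carry a silent transgene.
6. Maintain the line. If she keeps plants for seed, she should harvest each separately and score its offspring, as with any new transgenic line.

Her counts answer both questions as they stand, and the microscopy can go ahead.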